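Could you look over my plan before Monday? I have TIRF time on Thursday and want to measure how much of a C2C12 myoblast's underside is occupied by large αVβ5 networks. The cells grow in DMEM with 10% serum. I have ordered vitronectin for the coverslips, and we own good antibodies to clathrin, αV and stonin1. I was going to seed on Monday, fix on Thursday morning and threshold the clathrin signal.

Seed on fibrillar collagen I instead. It gives networks in one to three days, whereas vitronectin needs about ten despite binding αVβ5. Neutralize the collagen on ice, spread it very thinly, polymerize it for 30 minutes at 37 °C, and keep it wet.

On Thursday, outline the interconnected structures containing both αV and stonin1, and divide their area by the cell footprint. Measure clathrin separately, since thresholding it would miss most of each network. The speed advantage rests on representative images, so include a few vitronectin coverslips to check it.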